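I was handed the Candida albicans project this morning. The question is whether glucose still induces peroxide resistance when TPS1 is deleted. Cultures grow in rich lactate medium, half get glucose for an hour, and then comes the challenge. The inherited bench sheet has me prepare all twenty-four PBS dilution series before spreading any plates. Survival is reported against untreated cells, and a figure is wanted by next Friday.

What catches my eye is tps1Δ waiting in PBS. Twenty minutes there can kill these cells, apparently by hypoosmotic shock. Dividing by untreated counts assumes equal dilution losses, which glucose and peroxide could upset. I could wrongly conclude that TPS1 is unnecessary.

I'll quench and dilute both strains in 1 M sorbitol and plate promptly, using matched prototrophs and gentler mutant doses. How much the diluent alone matters is unsettled, so first I'll compare sorbitol and PBS recovery against growth medium, for every treatment, over my longest wait.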